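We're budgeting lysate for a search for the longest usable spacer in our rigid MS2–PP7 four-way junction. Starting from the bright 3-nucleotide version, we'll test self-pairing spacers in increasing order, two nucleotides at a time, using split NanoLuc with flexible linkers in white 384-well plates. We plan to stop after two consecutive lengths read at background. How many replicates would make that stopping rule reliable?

Your rule assumes that once two partners are out of reach, further separation can only keep them so. Along a helix, though, moving outward also means circling the axis. Contact can be lost on the far side and regained a little further on.

Here the spacer forms the helix, and the hairpins carry the partners. Because the spacer pairs with itself, it takes about two nucleotides to add one 33-degree step. You could meet your stopping rule at around 11 nucleotides and declare an upper limit with usable designs still ahead. More replicates would merely make you surer of the trough.

For this scaffold, expect background at about 8 nucleotides beyond your reference and partial recovery at about 18 beyond it, meaning a 21-nucleotide spacer. These probably correspond roughly to half and full turns. Flexible linkers don't overcome the bad orientation, whereas the extra distance only weakens the signal.

Drop the stopping rule and budget for all twelve lengths from 3 to 25 nucleotides, even if that means just three replicates each. Fold each tag to count its added pairs. Titrate the RNA, compare at matched amounts, and express results relative to reporter without RNA. Spend any remaining lysate around the rebound, extending the series if 25 is still usable.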